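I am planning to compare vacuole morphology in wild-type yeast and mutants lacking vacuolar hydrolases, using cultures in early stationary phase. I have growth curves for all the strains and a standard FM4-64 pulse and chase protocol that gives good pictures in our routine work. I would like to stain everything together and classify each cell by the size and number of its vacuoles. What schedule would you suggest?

Build the schedule around a much longer chase, and determine it strain by strain. A routine 30 minutes works for growing cells, but at your stage wild type takes around 3 hours. Cells lacking Pep4 or Atg15 lag further, often keeping dye at the surface and in puncta that you could misclassify as small vacuoles.

First run a pilot. Give 2 µM FM4-64 for 5 minutes, wash, and chase at 30 °C. Use each culture's cell-free spent medium throughout as a precaution against refeeding. At 3, 4 and 5 hours, count cells with clear rims and cells with surface or punctate staining, checking against transmitted light. Adopt the shortest reliable chase for each strain. This check matters because the timings have little evidence behind them, and longer waits are not proven to clear the mutants.

For the real experiment, count backwards from one imaging time so that all cultures are equally old. Add a wild-type sample at the longest chase. Wherever labelling remains partial, report how often, and find the vacuole by transmitted light or a validated marker.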